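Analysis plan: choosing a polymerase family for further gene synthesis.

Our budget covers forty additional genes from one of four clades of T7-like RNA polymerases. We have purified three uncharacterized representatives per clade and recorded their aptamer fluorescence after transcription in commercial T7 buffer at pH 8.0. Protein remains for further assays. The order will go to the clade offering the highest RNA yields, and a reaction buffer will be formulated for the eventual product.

Clade selection will wait until every representative has been assayed at pH 6.5. The existing readings may understate an acid-preferring enzyme about two- to sixfold, and if relatives share that preference, we could reject the best family. Evidence for such optima is limited, and their frequency is unknown.

1. We will run all representatives and T7 at 37 °C in 40 mM MES at pH 6.5 and HEPES at 7.5, verifying pH in the complete, warm mixtures. A pH 7.0 condition is no substitute, because most of the rise can lie below it.
2. Weak but active enzymes will be titrated from 6 to 9 in half units, with two buffers compared at one pH.
3. Fluorescence will be read after dilution into one neutral dye buffer. Each enzyme's score will be its highest blank-corrected reading divided by the highest for T7.
4. Clades will be compared on these scores. Before ordering, we will confirm the leaders at the intended transcript length, calculating usable yield as purified mass times full-length fraction.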